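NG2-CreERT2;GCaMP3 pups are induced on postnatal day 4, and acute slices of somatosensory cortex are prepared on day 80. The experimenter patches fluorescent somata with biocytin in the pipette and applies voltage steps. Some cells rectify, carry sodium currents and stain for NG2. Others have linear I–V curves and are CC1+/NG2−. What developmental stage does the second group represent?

The usual answer is "mature," given the animal's age, but this assumes that all labeled cells are equally easy to find.

Let M and D be the numbers of labeled myelinating and differentiating cells, and let m and d be their chances of being seen live. Both types are linear and CC1+/NG2−, so those criteria exclude neither. The expected myelinating fraction in this group is therefore

f = mM / (mM + dD).

Time increases M, but GCaMP3 fluorescence declines with maturation, making m much smaller than d. As m approaches zero, so does f, even in heavily myelinated cortex. The default assignment is thus differentiating, putatively premyelinating.

Overriding it requires a feature that the types do not share. Stain for myelin basic protein (MBP), take confocal sections about 0.3 µm apart, and call a cell myelinating if its filled processes continue into MBP+ sheaths. Trust negatives only where nearby myelin stains at equal depth.

The ratio m/d is known only qualitatively. Check it by looking in fixed sections for myelinating cells that appear only after anti-GFP amplification.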